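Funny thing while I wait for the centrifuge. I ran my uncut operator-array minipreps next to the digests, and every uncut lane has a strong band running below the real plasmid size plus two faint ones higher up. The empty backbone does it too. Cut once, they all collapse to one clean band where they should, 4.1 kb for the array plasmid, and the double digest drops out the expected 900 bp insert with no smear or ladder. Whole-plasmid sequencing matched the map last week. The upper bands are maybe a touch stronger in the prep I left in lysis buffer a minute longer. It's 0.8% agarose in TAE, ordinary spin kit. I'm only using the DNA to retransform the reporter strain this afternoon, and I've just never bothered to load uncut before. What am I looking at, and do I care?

Those are the normal forms of uncut plasmid, and your DNA is fine to transform. From the bottom up, you're most likely seeing:

1. The strong band is supercoiled plasmid, which is compact and outruns linear markers of the same length.
2. The next is nicked, open circular plasmid, which has relaxed and moves more slowly.
3. The highest is probably a dimer, although the upper two can swap order depending on the gel.

All three give the same linear molecule when cut once, hence your clean 4.1 kb band. Together with the 900 bp insert and the sequencing, that says the array is intact. The slight difference after longer lysis is within ordinary prep variation, so use any of the preps this afternoon, at the usual 1 to 10 ng.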